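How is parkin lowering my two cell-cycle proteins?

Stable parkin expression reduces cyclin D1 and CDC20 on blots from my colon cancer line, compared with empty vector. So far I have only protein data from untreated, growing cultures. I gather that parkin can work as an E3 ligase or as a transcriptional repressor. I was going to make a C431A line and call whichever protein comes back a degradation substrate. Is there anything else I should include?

Best answer: Build your comparison around catalytically intact parkin with an N-terminal nuclear export signal (NES). Changing Cys431 can impair repression as well as ligase activity, so both proteins could return even if parkin degrades neither. C431S has this problem, and you should not assume that alanine avoids it.

1. Make matched stable lines with empty vector (EV), wild type (WT) and NES-parkin.

2. Check localization by microscopy and fractionation, calculating nuclear/(nuclear + cytoplasmic) signal. Expect a reduction, with some nuclear parkin left.

3. Blot for parkin. The fusion can be much scarcer than WT, which could masquerade as lost function, so adjust WT expression to match. If one target still falls, that helps establish that the fusion works.

4. Use normalized bands to calculate each target's retained effect: R = (EV − NES)/(EV − WT). Near zero, the effect requires nuclear parkin, favoring repression. Near or above one, a cytoplasmic route, probably degradation, is enough. Between those values, consider both mechanisms or incomplete export. R is not the fraction caused by degradation, since concentrating parkin in the cytoplasm may strengthen that route.

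5. Run RT-qPCR for both targets in all lines. The separation has worked if repression seen with WT disappears with the fusion. A target that recovers at both levels is probably controlled transcriptionally. One whose mRNA recovers while its protein stays down is probably controlled both ways.

6. Support repression with promoter occupancy and reporters with and without the binding site. Support degradation with co-immunoprecipitation, followed by ubiquitination or half-life measurements.

Take that last step seriously. If parkin degrades a target inside the nucleus, export removes both activities, and the tag itself can change ligase behavior. The evidence for this approach is thin and lacks direct ubiquitination measurements, so validate it in your line, and again if you switch to transient transfection.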